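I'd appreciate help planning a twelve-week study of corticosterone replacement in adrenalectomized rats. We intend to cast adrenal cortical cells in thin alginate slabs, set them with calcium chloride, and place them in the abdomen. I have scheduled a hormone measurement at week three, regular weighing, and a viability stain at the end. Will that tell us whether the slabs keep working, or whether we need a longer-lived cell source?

Add repeated corticosterone measurements before making any decision about the cells. Survival and general health can conceal a loss of steroid output. Some coated calcium alginate capsules of ovarian cells in the rat omentum give falling estradiol after about six to eight weeks, while most cells live and the animals still benefit. Crosslinking those capsules with strontium keeps estradiol steady for 90 days. The picture varies between labs even for ovarian implants, so your slabs could go either way.

Measure corticosterone weekly to the end, at a fixed hour and with quick, consistent handling. Include empty-slab and adrenal-intact rats, and add early and late ACTH challenges to assess secretory capacity. At retrieval, look for mineral as well as live cells.

If output slides for several weeks despite good viability, compare calcium slabs with otherwise identical strontium slabs, establishing the gelling conditions first. That would be an exploratory remedy for adrenal cells. If both decline, investigate oxygen supply and cell loss.

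Start with your present cells and gel, and keep both if corticosterone holds.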